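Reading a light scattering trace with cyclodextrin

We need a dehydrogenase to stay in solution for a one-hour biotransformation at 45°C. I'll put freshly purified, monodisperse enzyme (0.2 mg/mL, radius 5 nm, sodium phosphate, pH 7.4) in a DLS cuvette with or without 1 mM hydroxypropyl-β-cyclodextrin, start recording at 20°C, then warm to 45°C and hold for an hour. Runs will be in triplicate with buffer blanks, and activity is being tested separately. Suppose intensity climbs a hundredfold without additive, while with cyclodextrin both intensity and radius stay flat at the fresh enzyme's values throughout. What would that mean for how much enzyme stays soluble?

Scattered intensity depends roughly on concentration multiplied by molecular mass, so the hundredfold rise in your control would show aggregation without telling you how much enzyme was involved. A small fraction in large particles could produce it. That same sensitivity makes a flat trace quite informative, provided the signal really comes from the enzyme.

Could the cyclodextrin be supplying the signal instead? At 1 mM it amounts to about 1.4 mg/mL, but its mass is only around 1.4 kDa. A protein with a 5 nm radius is probably near 150 kDa, so even at 0.2 mg/mL it should scatter over ten times more. Cyclodextrin clusters, if abundant enough to matter, would raise the intensity or shift the apparent radius, and you stipulate that both match the fresh enzyme.

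Could protein have precipitated and settled below the beam, or stuck to the cuvette? That would be a concern with a single reading taken after heating. Here you record from 20°C onward, so growing aggregates should announce themselves before settling, and any substantial loss to the bottom or walls would lower the intensity. For aggregation to offset that loss exactly, for an hour and in triplicate, without moving the radius is implausible. Dissociation into subunits would also reduce intensity, while extensive unfolding should change the radius. Water does become much less viscous at 45°C, but the instrument's normal temperature correction handles that, and an error there would create an apparent size change.

So I would take the result at face value: with cyclodextrin, essentially all of the enzyme stays soluble at its original size, close to 0.2 mg/mL, for the hour at 45°C in this buffer. The limit on that statement is the repeatability of your intensity readings, typically several percent. I would be highly confident in that reading, and your separate assay will tell you how much of the soluble enzyme remains active.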